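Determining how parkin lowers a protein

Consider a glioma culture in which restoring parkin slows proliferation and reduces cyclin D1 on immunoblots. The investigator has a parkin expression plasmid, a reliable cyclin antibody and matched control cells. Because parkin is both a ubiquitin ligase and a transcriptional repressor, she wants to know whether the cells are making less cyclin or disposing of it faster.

Most people would first mutate catalytic cysteine 431 and take recovery of the cyclin as proof of degradation. Yet this change can also cripple repression, whether directly or by altering the stability of other transcription factors. An effect that is wholly transcriptional may then be credited wholly to proteolysis. Choosing alanine over serine offers no guarantee.

A better design exploits location. Repression at a promoter requires access to DNA, whereas ubiquitination can continue in the cytoplasm. Attach a nuclear export signal (NES) to the N-terminus of otherwise normal parkin, and express it in parallel with wild type (WT) and empty vector (EV).

First establish that the comparison is fair. Imaging and fractionation should show a reduced, though rarely zero, ratio of nuclear to nuclear-plus-cytoplasmic signal. Titrate WT to the fusion's level, which may be much lower. Seek a second target that remains responsive, since tagging can affect the enzyme.

Then normalize the cyclin bands and calculate the retained effect:

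R = (EV − NES)/(EV − WT)

When R approaches zero, the decrease requires nuclear parkin, supporting repression. When it approaches or passes one, a cytoplasmic process, probably degradation, is enough. Intermediate values reflect mixed control or partial export. R does not measure degradation's share of the normal effect, because relocation may enhance that process.

Next, quantify the transcript under all three conditions. A successful separation abolishes the mRNA decrease seen with WT. Protein that still falls despite restored mRNA is probably regulated both ways.

Finish with independent evidence. Promoter occupancy and a reporter without the binding site test repression. Co-immunoprecipitation, followed by ubiquitination or half-life analysis, tests degradation.

The design breaks down when degradation itself is nuclear, since both activities then disappear together. It has also had little testing, so repeat the localization and mRNA checks for each new cell type, protein or transient expression system.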